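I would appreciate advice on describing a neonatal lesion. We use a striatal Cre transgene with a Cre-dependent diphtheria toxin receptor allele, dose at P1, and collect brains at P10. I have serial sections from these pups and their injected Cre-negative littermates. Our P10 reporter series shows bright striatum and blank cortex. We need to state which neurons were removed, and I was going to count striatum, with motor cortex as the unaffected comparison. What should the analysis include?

A lesion like yours forms wherever cells carry enough receptor when the toxin arrives, whereas your images show where fluorescence is detectable nine days later. Those populations can differ. A weak label can disappear even though the DNA stays recombined, so motor cortex is not yet a safe comparison.

First, section undosed reporter pups at P1, including cortex, and list everything labeled, however dimly. Draw your comparison populations from those unlabeled at that age.

Next, collect dosed pups each day through P10 and stain for cell death and microglial clusters. Unintended killing can peak five or six days after injection and subside a day or two later. That timing rests on limited evidence from another driver, so skip no days.

Count striatum and each cortical layer, using fixed-width cortical strips, and express survival as 100 × ablated count / injected Cre-negative count.

If cortex contains a direct target, deliver the receptor locally to each population in separate animals, without the driver. Credit a phenotype to striatum when its removal reproduces the effect and the cortical lesion does not.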